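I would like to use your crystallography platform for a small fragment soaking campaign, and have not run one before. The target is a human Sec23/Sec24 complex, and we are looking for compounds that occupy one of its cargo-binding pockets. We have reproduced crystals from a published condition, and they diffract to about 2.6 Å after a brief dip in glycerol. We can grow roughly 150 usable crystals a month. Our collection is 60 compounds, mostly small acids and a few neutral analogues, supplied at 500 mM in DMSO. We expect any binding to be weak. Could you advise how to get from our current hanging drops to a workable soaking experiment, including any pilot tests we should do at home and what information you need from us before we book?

Start with a solvent tolerance pilot, since weak binders need high concentrations and 10% DMSO gives you 50 mM compound. First move your condition into 96-well sitting drops, confirming the plate type with us. Microseeding usually helps reproducibility.

Check your condition for acetate now. It binds the arginines that recognise carboxylates in the Sec24 B site and could outcompete weak acids. If that is your pocket, wash crystals stepwise into liquor with chloride replacing acetate, and keep pilots, soaks and cryoprotectant acetate-free. Citrate or sulfate may also compete and need exchanging.

Using about 30 crystals, test 0, 5, 10 and 20% DMSO for one hour and overnight, judging by diffraction rather than appearance. We can discuss pilot beamtime if you lack a home source. Check that 50 mM compound stays soluble and leaves the pH unchanged, and neutralise the acids or strengthen the buffer if needed. Put glycerol in the soak, or compound in the cryoprotectant, because weak ligands wash out quickly.

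Solve a ligand-free structure in the final soaking liquor to confirm that the pocket is accessible and empty. A known binding peptide makes a good positive control.

Then soak compounds singly, in duplicate, with 30 to 40 solvent-only crystals for PanDDA background maps. Allow two months of crystals including pilots. Weak hits are harder to see at 2.6 Å, so repeat borderline ones, and co-crystallise any that damage crystals.

Before booking, please send the constructs and Sec24 paralog, target pocket, crystallisation and cryoprotection conditions, space group, cell and model, pilot results, compound spreadsheet with SMILES, safety information and preferred dates.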